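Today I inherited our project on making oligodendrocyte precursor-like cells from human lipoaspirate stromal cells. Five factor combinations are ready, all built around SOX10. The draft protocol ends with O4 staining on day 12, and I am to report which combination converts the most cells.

I can't equate O4 with conversion. In rat adipose cells, Sox10 alone produces O4 and proliferation without full conversion, which takes at least three to four weeks. Myelin-associated glycoprotein (MAG) discriminates better there, being initially absent, unlike MBP, MOG, CNPase and O1. Human cells may differ, so I'll run vector-only and SOX10-only wells, reject markers widespread in either, and sample at weeks four and six, later if necessary. If MAG passes, I'll rank by the percentage of cells that are MAG-positive, small-bodied and branched, relative to SOX10 alone.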